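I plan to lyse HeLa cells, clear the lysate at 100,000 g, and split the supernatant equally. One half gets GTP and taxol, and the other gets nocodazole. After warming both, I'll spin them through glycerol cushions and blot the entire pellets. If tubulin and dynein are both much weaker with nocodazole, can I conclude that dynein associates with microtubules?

Unequal input is the usual objection, but you are halving one supernatant. The subtler issue is crediting everything recovered to one source, as when DNA from freshly cleaned gut parasites is assumed to be theirs, though most probably comes from host and bacteria.

That error needs a second source that the control fails to match. Cells extracted on the dish have one: nocodazole raises their residual dynein while lowering tubulin, apparently by recruiting dynein to the nuclear envelope. Your clearing spin removes nuclei before any drug arrives, so that destination is absent.

Yes, the result would support association with microtubules in the extract, whether direct or through partners. Run it as planned, and read the nocodazole pellet as your background.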